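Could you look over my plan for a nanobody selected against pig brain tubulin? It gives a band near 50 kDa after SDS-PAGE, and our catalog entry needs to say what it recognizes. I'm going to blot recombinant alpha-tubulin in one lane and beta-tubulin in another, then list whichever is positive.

Include the alpha–beta heterodimer at matched loading, along with your brain preparation. A subunit-sized band doesn't prove that one subunit is enough. The nanobody chromatibody binds the histone pair H2A–H2B and neither member alone, a repeatable ELISA result, yet gives a histone-sized western band. That blot behavior is an unquantified, single-nanobody observation, and whether tubulin can do likewise is open. If either subunit reacts alone, list it. If only the pair does, list the heterodimer only after confirming by ELISA and by an overlay that supplies soluble partner to each blotted subunit.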